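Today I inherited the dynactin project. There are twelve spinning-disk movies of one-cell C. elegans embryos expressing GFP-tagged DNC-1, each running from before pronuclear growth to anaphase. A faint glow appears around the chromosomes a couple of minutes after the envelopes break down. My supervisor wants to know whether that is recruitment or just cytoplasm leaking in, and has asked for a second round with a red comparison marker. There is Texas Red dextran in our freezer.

The freezer stock is tempting, but dextran gathers in the spindle region too. Dynein and several regulators reach only around one and a half times their starting level, so dividing by a similarly enriched marker could cancel my glow. Ordering another size is unlikely to help, as the sizes accumulate almost together. I need different chemistry, and polyethylene glycol (PEG) appears not to accumulate.

I'll order nonreactive rhodamine-PEG, try 40 kDa and leave at least three hours after gonad injection. That size is a guess and the support for PEG is slim, so tracer-only embryos come first. I want dark pronuclei, followed by a spindle-to-cytoplasm ratio near one, as with free GFP in other embryos. An overshoot means changing the dye or polymer.

For the new movies, I'll align on PEG entry, mask centrosomes and divide each channel's spindle mean by its embryo mean before pronuclear growth. Once PEG plateaus, I'll divide normalized DNC-1 by normalized PEG, showing both curves too. A value above one would support enrichment, but specific binding would need another experiment.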